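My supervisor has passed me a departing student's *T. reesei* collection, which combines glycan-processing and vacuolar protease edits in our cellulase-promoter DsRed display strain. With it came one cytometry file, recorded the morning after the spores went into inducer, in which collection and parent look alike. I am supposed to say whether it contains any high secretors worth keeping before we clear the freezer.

I cannot condemn the collection on that file. It describes germlings that had barely started exporting cellulase, and these edits may matter only under a sustained load. That is a hypothesis, but collecting more events at the same age would do little to test it.

The fair test is to let secretion build. I will pregrow both strains' fresh spores on glucose for 24 hours, then give them roughly 72 hours on 2% microcrystalline cellulose. To get single cells out of the mycelium, I will digest the walls in stabilized buffer at 30 °C, using 10 mg/mL lysing enzymes with 1 mg/mL cellulase. Will that throw away my readout? It should not, because protoplasts from this kind of display strain stay usefully red.

With filtered samples in 1 M sorbitol, I will look for cells outshining the parent and sort three for every clone I want back. If the curves still coincide, I will sample later. Regenerated clones must then beat a marker-matched parent in endoglucanase per unit of mycelial protein. Until then, the box stays.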